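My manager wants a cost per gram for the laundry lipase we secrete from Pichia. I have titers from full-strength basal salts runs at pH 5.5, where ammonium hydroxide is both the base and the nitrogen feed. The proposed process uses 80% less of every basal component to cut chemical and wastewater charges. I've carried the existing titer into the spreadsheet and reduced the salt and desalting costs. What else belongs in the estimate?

Budget for about 5 g/L ammonium chloride in the starting medium. With 80% less phosphoric acid to neutralize, initial ammonium drops from roughly 350 to 70 mM, and pH control won't necessarily maintain it. Unsupplemented batches can lose all their product to proteolysis too abruptly for daily checks to save them.

Also cost the desalting for around 12 mS/cm of added initial conductivity. This remedy is unverified for your lipase, so keep the titer provisional until a supplemented pilot, sampled every few hours for ammonium and intact enzyme, confirms it.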